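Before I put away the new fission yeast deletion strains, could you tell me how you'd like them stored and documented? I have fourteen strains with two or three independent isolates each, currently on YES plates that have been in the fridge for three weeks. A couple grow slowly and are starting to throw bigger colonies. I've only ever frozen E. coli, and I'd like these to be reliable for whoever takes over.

Freeze every isolate separately now, since slow growers pick up suppressors. Restreak on YES, choose small, typical colonies from the sick strains, and confirm each deletion by junction PCR. If big colonies dominate, rederive those strains.

Grow in YES at 30°C (25°C if temperature sensitive) to late log phase, mix 1:1 with sterile 50% glycerol, and put straight at minus 80°C. Make two cryovials each, ideally for separate freezers, and test revival a week later by scraping without thawing.

Give each isolate a permanent number. In a shared spreadsheet, record full genotype, mating type, parent, marker, construction method, primers, PCR result, date and box position. Flag the slow growers with a plate photo so your successor can spot suppressors, and keep the plates until everything revives.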